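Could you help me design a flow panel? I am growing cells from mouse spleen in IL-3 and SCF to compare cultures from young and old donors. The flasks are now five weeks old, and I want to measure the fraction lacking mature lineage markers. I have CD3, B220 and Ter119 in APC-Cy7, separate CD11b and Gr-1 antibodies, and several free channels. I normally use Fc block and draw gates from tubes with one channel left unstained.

Change the control that sets your lineage boundary. Your cultures are probably rich in mast cells, whose nonspecific antibody binding creates a broad, dim population. Leaving the channel unstained misses that binding, so you would underestimate the negative fraction.

Add FcεRIα in its own channel. For each donor group, prepare the full stain, your usual minus-one control, and a full panel with every lineage antibody replaced by a control matched for isotype, fluorochrome and concentration.

Preincubate all three with heparin and Fc block, keeping an additional isotype tube without heparin. Choose the lowest dose that brings isotype staining near the minus-one background without dimming true positives in fresh spleen.

Set the boundary above the dim cells in the heparin-treated isotype tube, perhaps at its 99.5th percentile. Use isotypes even if you cannot get heparin. Report lineage-negative cells separately by FcεRIα status.

These settings are suggestions, and the evidence is qualitative and from marrow cultures. Check that the excess isotype staining is mainly on FcεRIα-positive cells and falls with heparin. If not, examine dead cells, antibody excess and compensation.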